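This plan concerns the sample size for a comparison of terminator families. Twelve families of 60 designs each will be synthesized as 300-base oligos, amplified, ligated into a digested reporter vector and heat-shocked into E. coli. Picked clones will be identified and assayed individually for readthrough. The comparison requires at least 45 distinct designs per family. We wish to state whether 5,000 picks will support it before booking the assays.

Family sample sizes depend on which designs reach the plates, so we will estimate them from colonies. Cloning makes equal-length pools less even. Amplicon-based coverage is consequently an upper estimate, too high by some ten percentage points up to almost half the library, which could leave this comparison underpowered.

We will harvest many more than 5,000 colonies, reserving other plates from that transformation. Their plasmids and the amplicon will be sequenced with minimal added PCR and reduced to equal depth. From each, we will repeatedly simulate 5,000 picks, excluding undetected designs and allowing for sequence errors and mixed wells. We will record how often every family reaches 45 designs, leaving a margin because colony size and plasmid yield also influence reads.

If only the amplicon supports the comparison at an affordable pick count, we will reclone, since further picking retrieves few heavily depleted designs. We will try combining fresh ligations and transformations, a rescue not yet demonstrated, and measure again. Assays will be booked once the colony-based simulation supports all twelve families.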